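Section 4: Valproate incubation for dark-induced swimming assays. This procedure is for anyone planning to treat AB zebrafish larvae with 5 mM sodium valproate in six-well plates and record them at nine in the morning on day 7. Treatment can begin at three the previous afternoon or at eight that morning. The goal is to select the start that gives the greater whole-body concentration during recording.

In these larvae, valproate stands at a few percent of this bath's concentration after one hour and falls by some two-thirds by eighteen, so assuming a plateau misleads. Outcomes differ across laboratories, so verify it here.

1. Run both soaks at 28.5 °C in darkness, finishing together so that ages match.
2. Take three pools of six larvae per soak to show variability.
3. Rinse for 15 seconds in 1% bovine serum albumin, then wash thoroughly and identically, because leftover bath can swamp the signal. Include larvae dipped and washed at once to expose carryover.
4. Use liquid chromatography–tandem mass spectrometry, calibrating in larval extract because tissue alters the response.
5. Log final bath concentration, pH and health to catch deteriorating conditions.
6. Record siblings after both soaks, including drug-treated larvae given no stimulus, since overnight valproate reduces ordinary movement.
7. Repeat with better washing if carryover is substantial. For drift or sick larvae, try buffering, renewal or a lower dose, and repeat.
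8. Otherwise, retain your usual start if levels hold or rise, and start at eight if they fall.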